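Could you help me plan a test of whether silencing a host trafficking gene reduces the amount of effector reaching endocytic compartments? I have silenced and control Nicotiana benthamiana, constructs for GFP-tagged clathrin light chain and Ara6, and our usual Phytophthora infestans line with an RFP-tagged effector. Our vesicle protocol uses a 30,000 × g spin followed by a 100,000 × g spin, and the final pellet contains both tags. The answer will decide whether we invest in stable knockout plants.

Keep the 30,000 × g pellet and base your comparison on compartments immunopurified from it. Effector co-purifies mainly from that fraction, probably because plant clathrin remains on larger endosomal structures. Your final pellet can contain both tags on different vesicles. Using it could leave even the controls near the detection limit, hiding any effect of silencing.

1. Express each bait separately in silenced and control plants. Inoculate densely, since few vesicles carry effector, and harvest at three to four days. Check that infection is comparable between groups.
2. Homogenize equal tissue masses without detergent and remove debris.
3. Collect the 30,000 × g pellet, then centrifuge the supernatant at 100,000 × g.
4. Resuspend the pellets in detergent-free buffer and apply each to its own anti-GFP beads. If material runs short, favour the slower one.
5. Blot the washed beads' eluates, recording total effector and effector divided by captured bait. Use these values to confirm the fraction, since endosomal markers come down from both. The preference rests on limited qualitative evidence, and silencing could shift the distribution, so examine both pellets in both groups initially.
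6. Run a similarly tagged secreted protein that remains outside host cells. It may enter crude pellets but should be missing from eluates.
7. Verify that capture eliminates endoplasmic reticulum, Golgi and chloroplast markers, which centrifugation alone retains.
8. Express the effector in the host cytoplasm without its signal peptide. Recovery with a known partner, but with neither bait, argues against direct binding.
9. Check that fluorescent puncta take up FM4-64 and disperse in Triton X-100 while the bait protein remains.
10. Compare silenced and control plants across independent infections, using the same fraction and both measures from step 5.

A consistent fall in effector per bait would support making the knockouts. It would show reduced association, and you would need further evidence, such as protease protection, to place the effector inside vesicles.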